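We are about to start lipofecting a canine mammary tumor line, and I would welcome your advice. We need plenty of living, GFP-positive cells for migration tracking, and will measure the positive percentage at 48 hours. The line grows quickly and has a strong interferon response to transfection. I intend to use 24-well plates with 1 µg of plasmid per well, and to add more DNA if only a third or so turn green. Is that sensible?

Try less DNA before you try more. Extra plasmid seems as though it should reach more cells, but in the DNA-responsive human line PC-3, going from 1 µg down to 0.1 µg with the same lipid volume increases positives from roughly 40% to 70%. This is established with Lipofectamine LTX and an EF1α-driven GFP plasmid. Your line's interferon response makes a low dose the favorite, though different cells call for a check.

1. Seed one plate evenly, and assign wells to 1, 0.25 and 0.1 µg of plasmid. Leave some untransfected to set the GFP gate.
2. Give all three doses the lipid volume you would use for 1 µg. This matters most, since the higher lipid-to-DNA ratio could be part of the benefit.
3. Omit carrier DNA, which may undo the gain.
4. At 48 hours, measure percent positive, brightness and viable count. A higher percentage does not tell you whether the cells are bright enough to follow.

Run your migration assays with whichever dose supplies the most living cells that your microscope can track.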